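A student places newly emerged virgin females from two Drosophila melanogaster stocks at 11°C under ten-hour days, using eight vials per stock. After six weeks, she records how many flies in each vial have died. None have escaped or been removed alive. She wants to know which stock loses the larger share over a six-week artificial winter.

1. When does one endpoint mislead under these conditions?

It misleads when yolk is used to judge depth of arrest. Yolk appears, dwindles near week three and comes back in the cold, so each stock's low point must be located.

2. Does that affect her measurement?

It does not, because she counted deaths, which cannot reverse. Her final count includes every loss during the period.

3. How should she proceed?

She should divide deaths by starting number in each vial and compare stocks as usual, treating vials as replicates.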